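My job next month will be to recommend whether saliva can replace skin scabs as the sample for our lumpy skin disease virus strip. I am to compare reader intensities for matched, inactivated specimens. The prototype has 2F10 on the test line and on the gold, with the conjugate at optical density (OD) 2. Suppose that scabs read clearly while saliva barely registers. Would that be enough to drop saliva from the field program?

Each intensity comes from gold held at the line by antigen that has bound both detector and capture antibody. It therefore reflects our recipe as well as the specimen. With 2F10 in both roles, this strip gives less color at OD 2 than at 0.5, and less with heavily coated particles. Perhaps the detector occupies sites that the line needs, but that remains unproven. I could end up rejecting saliva because of a poor strip, and simply adding gold is no safe rescue.

Other labs' same-antibody results go both ways, so I need our own direction first. I'll run OD 1, 2 and 4 in duplicate at one volume, using negative saliva and weakly spiked saliva. If the line fades as gold rises, I'll use less. I'll use more only if it strengthens with clear blanks.

The bigger opportunity is capturing with 2C6, whose epitope is different. I'll put 2F10 on 32 nm gold at 20 µg per mL of OD 1 suspension and apply it at OD 3. That should about triple the best single-antibody signal, and increasing capture from 1 to 2 mg/mL should roughly triple it again. I won't put 2C6 on the gold, where it gives strong nonspecific signal.

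The pair still needs titrating in saliva. I'll prepare 0.5, 1, 1.5 and 2 times the lowest salt-stable loading, check the spectra for aggregation, especially at half loading, and cross the usable batches with OD 0.5, 1, 2, 4 and 8. Volume stays fixed, and every condition gets a blank.

Darker lines don't guarantee that we detect less antigen, so serial dilutions in both matrices come next.

I'll adopt the pair if its blanks are clean, lock the recipe, and only then use the matched specimens to decide about saliva.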